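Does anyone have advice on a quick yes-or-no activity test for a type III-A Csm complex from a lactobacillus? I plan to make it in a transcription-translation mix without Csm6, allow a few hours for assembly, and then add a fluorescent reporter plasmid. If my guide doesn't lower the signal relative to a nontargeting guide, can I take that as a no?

You can't, because the assembly period itself can make active Csm look inactive. This is known only for two Ligilactobacillus salivarius complexes, with one guide and one extract, so treat it as a risk for yours.

Start with all plasmids in the tube together. Use several guides, including early transcript targets without flanks that pair with the crRNA tag. Before believing a negative, compare your best guide with the nontargeting one on both schedules, in triplicate using one lot of mix. If neither represses, test more guides and assay RNA cleavage directly.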